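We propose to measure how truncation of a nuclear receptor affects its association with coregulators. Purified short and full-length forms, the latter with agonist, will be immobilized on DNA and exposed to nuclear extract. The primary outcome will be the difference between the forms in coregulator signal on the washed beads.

Inputs will be fixed separately before that outcome is assessed. Truncated androgen receptor ARv7 captures less coactivator from HeLa extract onto naked DNA at about fourfold its optimum, so we will check whether ample, matched loading would understate recruitment here.

Each form will undergo the full assay at 0, 0.25, 1 and 4 times its planned input, with a known coactivator as readout and the range extended while recovery improves. This selection is practicable, though not established as more accurate than matching. The primary analysis will use each form's peak or lowest plateau input, even when the masses differ.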